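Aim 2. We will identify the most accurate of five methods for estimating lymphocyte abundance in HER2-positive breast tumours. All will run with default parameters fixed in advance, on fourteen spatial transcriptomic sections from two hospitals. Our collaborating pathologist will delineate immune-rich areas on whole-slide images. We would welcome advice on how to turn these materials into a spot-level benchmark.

Review. Readers often fear that a favourite method will get extra tuning, but your fixed defaults dispose of that.

I would look instead at a reference that lists presences and never confirms absences. If its blanks are filled in as negatives, each thing the compiler failed to see becomes a penalty for seeing it.

Your blanks are the undelineated spots, which can hide whole dense infiltrates, even on slides returned without a mark. The methods that detect these would be underrated, and Aim 2 could recommend the wrong one.

Please budget for a label audit ahead of the ranking. Let every method nominate unmarked spots whose estimates lie over 1.5 interquartile ranges above the slide's upper quartile. Combine these with as many random spots and some delineated positives. A second pathologist should grade shuffled, spot-sized crops on three levels, blinded to group and prediction. Nominees that outgrade the random spots and match the positives indicate missed infiltration. State now which grade will count as positive, never relabel on predictions alone, and report whether the ranking survives both correcting the reviewed spots and excluding the disputed ones.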